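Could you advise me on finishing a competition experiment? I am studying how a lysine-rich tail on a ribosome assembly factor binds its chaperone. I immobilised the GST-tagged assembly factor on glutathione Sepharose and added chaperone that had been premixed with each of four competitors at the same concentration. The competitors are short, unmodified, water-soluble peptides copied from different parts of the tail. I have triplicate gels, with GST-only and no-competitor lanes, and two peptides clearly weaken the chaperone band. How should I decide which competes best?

Your gels can answer this. Subtract the GST-only background, normalise chaperone to bait in each lane, and divide by the no-competitor value. Pick the peptide with the lowest mean, calling it a tie if the replicates cannot separate them, and confirm with a concentration series on the same beads.

I would move to a solution assay if you were using divalent, photoswitch-linked molecular tweezers, which can stick to this resin and appear falsely inactive. Your competitors are plain soluble peptides without that chemistry, so the usual pull-down and controls are appropriate.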